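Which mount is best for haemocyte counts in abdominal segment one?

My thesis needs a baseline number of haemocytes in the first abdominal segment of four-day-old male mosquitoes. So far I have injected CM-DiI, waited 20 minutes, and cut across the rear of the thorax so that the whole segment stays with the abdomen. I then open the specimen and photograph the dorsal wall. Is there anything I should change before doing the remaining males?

Best answer: Images like yours come from slicing through flight muscle in a body that contains dye. CM-DiI is selective for haemocytes while the mosquito is whole, but severed fibres also stain, masking cells in the thorax and segment one. Your baseline would therefore be too low, and rinsing is no assured cure. Leave the remaining males uncut. Once they are labelled, cold-anaesthetise them, hold them dorsal side up without flattening the thorax, and part the wings. Immediately focus through the cuticle and tally cells within set boundaries. Save any dissection until the numbers are recorded.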